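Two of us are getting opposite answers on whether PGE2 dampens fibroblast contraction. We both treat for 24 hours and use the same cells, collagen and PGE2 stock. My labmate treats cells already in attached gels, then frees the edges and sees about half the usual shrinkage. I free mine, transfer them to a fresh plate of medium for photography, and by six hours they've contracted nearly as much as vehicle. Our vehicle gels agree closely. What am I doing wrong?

You're most likely washing out the PGE2 when you transfer the gels. Its relaxing effect depends on continued EP2 and EP4 signaling through cAMP, which falls quickly once the ligand is gone, even after 24 hours of treatment. Assuming your fresh medium has no PGE2, your cells get six hours to recover while your labmate's remain exposed. Your matching vehicle gels suggest that the handling itself is fine.

The simplest fix is to release the gels and photograph them in their original wells. If you need to transfer them, put the same concentration of PGE2 or vehicle in the prewarmed receiving medium. Dilute it that day from frozen stock, as it loses activity in aqueous solution.

To confirm this, cast one batch and compare gels left in place, gels moved into plain medium and gels moved into medium with PGE2. Run each in triplicate with matched vehicle controls. Photograph at release and at 0.5, 1, 2, 4 and 6 hours, expressing area as a percentage of each gel's starting area. If washout is responsible, only the PGE2-treated gels moved into plain medium will catch up with vehicle, probably after an early lag. Moving the gel together with its own medium is a useful extra control for handling.

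If adding PGE2 back doesn't restore inhibition, compare your media next. Fresh serum is a strong contractile stimulus and could override the effect, so match the serum concentration to your labmate's. Then check that you both measure at the same time after release, because slowed gels can eventually reach the same plateau. Should the difference persist, split one batch between you and swap protocols, including 10 µM forskolin as a positive control for cAMP-mediated relaxation.

Keep your existing data, too. If the add-back works, you have both been right, and together you've shown that the inhibition is reversible and needs PGE2 present during contraction.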